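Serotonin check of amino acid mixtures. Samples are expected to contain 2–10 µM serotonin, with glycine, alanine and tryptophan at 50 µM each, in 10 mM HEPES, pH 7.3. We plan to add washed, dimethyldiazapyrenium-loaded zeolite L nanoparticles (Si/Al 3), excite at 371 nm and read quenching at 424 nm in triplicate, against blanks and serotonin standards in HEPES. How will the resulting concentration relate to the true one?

The sensor relies on two features of serotonin. Its positive charge draws it into the negatively charged zeolite channels, and its electron-rich indole ring then quenches the electron-poor dye. Glycine and alanine have no net charge at this pH and no aromatic ring, so they should contribute nothing appreciable.

Tryptophan deserves a closer look, because it also has an indole ring and is present at a 5- to 25-fold excess. To inflate the reading, it would have to reach the dye inside the channels. At pH 7.3, however, it is a zwitterion. It lacks the net positive charge that drives uptake by cation exchange, and its carboxylate is disfavoured by the strongly anionic framework at Si/Al 3. Its binding should be weaker than serotonin's by orders of magnitude, which outweighs this excess. The particles have been washed, so little free dye is available, and collisional quenching at 50 µM would be negligible anyway. Tryptophan also absorbs essentially no light at 371 or 424 nm, so it will neither screen the dye nor add fluorescence.

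Samples and standards share the HEPES buffer, so any competition from buffer cations is included in the calibration. We will read the samples against the fitted standard curve spanning 2–10 µM, using the same particle concentration throughout.

The measured concentration should match the true serotonin concentration within ordinary assay error, with no correction needed for the amino acids.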